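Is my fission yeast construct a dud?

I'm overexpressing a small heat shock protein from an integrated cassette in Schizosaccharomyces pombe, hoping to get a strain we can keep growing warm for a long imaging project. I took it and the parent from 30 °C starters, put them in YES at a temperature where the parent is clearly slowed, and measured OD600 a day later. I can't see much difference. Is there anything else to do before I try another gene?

**Best answer**

Give it a week of daily dilutions first. A strain that does better under sustained heat can be indistinguishable from its parent for the first day or two. One untested explanation is that both are still using proteins and membranes made in the cooler starter. Diluting those out takes divisions, so leaving a saturated flask for another day won't help much.

1. Stay at a temperature where the parent is impaired but keeps growing, and control it to within 0.5 °C. Too much heat can overwhelm both strains.
2. Grow starters from five individual colonies of each strain at 30 °C. Treat them as ten separate lines throughout.
3. Set each to OD600 0.1 in 20 mL of YES, and shake at 200 rpm in the heat.
4. After 24 hours, note the OD600 and set up a fresh flask at 0.1. For 20 mL in total, the inoculum in mL is 2 divided by your reading.
5. Repeat for about seven passages. This matters most, so don't quit because days one and two are dull. Graph everything, and carry on if either strain hasn't levelled out. Judge that from the graph rather than from p values.
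6. Decide beforehand to average the final three stable passages for each line, then run a two-sided Welch's t-test, five against five. Counting each day as a replicate would overstate your certainty.

You are looking for a gap that recurs day after day across the lines. A single line taking off may have picked up a mutation, which you can check using independent transformants. Run the same transfers at 30 °C to see whether the strain simply grows better anyway. Endpoint density blends lag, rate and yield, so take a full curve late in the week if you need doubling times.

The timing comes from slim evidence in budding yeast, so let your own graph establish it for pombe. None of this tests survival of a brief heat shock.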